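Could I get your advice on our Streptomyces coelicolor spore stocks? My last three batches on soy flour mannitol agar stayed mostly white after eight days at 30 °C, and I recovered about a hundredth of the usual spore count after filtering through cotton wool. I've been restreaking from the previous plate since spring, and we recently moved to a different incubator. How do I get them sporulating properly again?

My best bet is that serial restreaking has selected poorly sporulating variants, since S. coelicolor is genetically unstable.

1. Go back to your oldest glycerol stock, pick a well-sporulating grey colony, and spread lawns from it.
2. Check the incubator with an independent thermometer. Pour thick plates if they're drying out, and leave them unsealed, because sporulation needs air.
3. If the old stock also stays white, remake the medium with 20 g/L each of fresh soy flour, mannitol and agar in tap water, autoclaved twice.

To separate these, grow the frozen and current lines in both your incubator and another for a week. Harvest only when grey, freeze plenty of aliquots in 20% glycerol, and start every batch from those. If nothing sporulates, request a fresh strain.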